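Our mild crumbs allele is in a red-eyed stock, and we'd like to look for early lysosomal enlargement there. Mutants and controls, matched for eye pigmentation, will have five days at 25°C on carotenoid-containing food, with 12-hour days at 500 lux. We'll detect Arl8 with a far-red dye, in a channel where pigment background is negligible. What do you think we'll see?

Pigment fluorescence is what most colleagues would query, but your detection channel deals with it. My concern is a modest stimulus that is weakened further before reaching its target. A cell that falters only when busy can appear perfectly well if little stimulation gets through.

In white-eyed flies this defect depends on light, probably because of the rhodopsin that must then be degraded, and a few hundred lux may already be too little. Your flies also have screening pigment. I therefore suspect that you'll see little difference, and be tempted to decide that the allele leaves lysosomes alone.

For the white-eyed mutant, the change is revealed by 12 hours at 2,100–2,500 lux alternating with dark nights, and the retina stays intact for ten days. Pigmented eyes need their own calibration, so try that range and a brighter one, for five and ten days. Include white-eyed mutants and controls at 2,100–2,500 lux as a positive reference.

Read your red-eyed controls first. Absent Arl8 rows with few clusters suggest too little light, whereas frequent large clusters suggest too much, or a leak at night. Make your comparison at a setting where controls form rows and phalloidin shows undamaged mutant rhabdomeres.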